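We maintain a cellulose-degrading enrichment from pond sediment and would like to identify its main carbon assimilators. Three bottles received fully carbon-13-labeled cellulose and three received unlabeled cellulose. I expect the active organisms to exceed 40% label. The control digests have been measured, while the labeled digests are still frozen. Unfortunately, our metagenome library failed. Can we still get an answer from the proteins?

Yes. Predict sequences from the control spectra with Casanovo, since heavy labeling defeats de novo sequencing. Mix each frozen digest equally with unlabeled peptides before injection to supply reference identifications.

The decisive choice is to admit only pooled predictions scoring above 0.99 to your database. Including everything looks safer, but it introduces near misses with the same masses as genuine peptides. Having been derived from your spectra, they can rank first and survive false discovery control. Throwing them out afterward does not reinstate the displaced answers. Early strictness can therefore increase your yield of correct labeled peptides.

Search without cleavage at a 1% false discovery rate and pass the identifications to MetaProSIP. Experience with this cutoff is limited, so redo the entire search with looser and tighter ones. Favor the one maximizing labeled peptides that occur in at least two bottles and match likely sediment organisms.

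Report lowest common ancestors backed by three replicated peptides, treating isoleucine as leucine. Bear in mind that scarce degraders may escape detection.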